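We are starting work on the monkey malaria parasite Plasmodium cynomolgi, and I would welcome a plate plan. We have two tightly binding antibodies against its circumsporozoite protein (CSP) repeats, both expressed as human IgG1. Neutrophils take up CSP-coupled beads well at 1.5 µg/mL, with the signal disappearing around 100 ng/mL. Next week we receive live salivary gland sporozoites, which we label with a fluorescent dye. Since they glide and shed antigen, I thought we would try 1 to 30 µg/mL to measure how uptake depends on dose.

I would make about 100 ng/mL your ceiling for the first plate. Beads can make a potent CSP antibody look far weaker than it is on live sporozoites, where a few ng/mL may be ample. Your proposed doses could all lie above the informative part of the curve, and they may kill parasites directly, making uptake hard to interpret.

That expectation rests on sparse evidence from transgenic rodent parasites. Your species also has a repetitive CSP coat, but treat this plate as a test of whether the range transfers.

1. Make fivefold dilutions of each antibody to give 100, 20, 4, 0.8, 0.16 and 0.032 ng/mL. Add antibody-free wells and, if available, an N297G version, which should bring uptake down to background.
2. Give roughly 10,000 labeled sporozoites per well 25 minutes with antibody at 37°C. Add the same number of neutrophils, spin them together, allow 25 minutes more, and read uptake.
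3. Use identical volumes and counts, because the parasites can use up the antibody. Available IgG molecules per parasite are about 4 × 10⁶ × ng/mL × µL ÷ parasite count. At 4 ng/mL in 40 µL, you supply about 64,000 each.
4. Stay with salivary gland material for repeats. Midgut parasites may be taken up more easily.
5. Use spare sporozoites to verify opsonization with an anti-human IgG stain and to check survival at 100 ng/mL without neutrophils.
6. Let the result set your next plate. If all doses sit equally far above background, dilute further. If uptake is absent or still increasing at the top, go higher while following viability. Once you have bracketed the midpoint, add closer doses around it.

Keep your bead data as a rough guide to which antibody is better, and take the working concentration from the parasite curve.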